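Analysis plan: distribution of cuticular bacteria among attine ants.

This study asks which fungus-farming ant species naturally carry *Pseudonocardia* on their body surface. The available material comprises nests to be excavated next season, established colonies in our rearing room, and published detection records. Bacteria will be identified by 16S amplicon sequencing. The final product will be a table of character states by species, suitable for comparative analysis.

**Rationale.** Only cuticles of workers preserved in the field will determine cuticular states. Pooling all detections would overstate host range. Captive workers can gain Actinobacteria, including *Pseudonocardia*, and long retention of native strains in *Acromyrmex* is no assurance for other genera. Whole-body extracts also include gut populations that a 97% 16S cluster cannot separate from cuticular ones.

**Characters.** We will record cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria independently. Neither white growth nor glands will count as identification to genus.

**Sampling.** Newly emerged workers and foragers from several colonies per species will be preserved on excavation, since abundance varies with age. Dissected propleural plates and guts will be sequenced separately. We will omit culturing, which can magnify rare strains.

**Published records.** Each will be annotated for duration of captivity, tissue, method and colony replication.

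**Coding.** A species will be scored present if field cuticles are consistently positive, and absent if they are negative after adequate sampling. A captive positive will not overturn an absence and will be reported as probable laboratory acquisition. Captive or whole-ant evidence alone will be scored unknown.

**Detection.** Weak signals will be compared with blanks and known field carriers. Dominance is not required, as Actinobacteria usually contribute under a quarter of field reads. Each absence will carry a 95% upper prevalence bound of 1 − 0.05^(1/n) for n independent negative colonies, assuming reliable detection.

**Sensitivity.** We will check whether conflicts vanish under tighter criteria, use both rarefied and unrarefied counts, and code sporadic carriers both ways. Because acquisition rates and sources are unknown, newly excavated colonies will be resampled after captivity and compared with their own field samples.

**Scope.** Absences will apply only to the populations and body sites examined, since some species bear growth outside the plates.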